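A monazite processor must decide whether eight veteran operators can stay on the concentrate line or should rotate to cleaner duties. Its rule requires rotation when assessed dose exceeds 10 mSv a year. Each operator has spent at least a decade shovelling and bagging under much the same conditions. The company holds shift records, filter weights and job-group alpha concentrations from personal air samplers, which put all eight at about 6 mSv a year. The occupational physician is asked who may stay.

**1. The usual approach compares the recorded dose with the threshold and clears everyone. What is its flaw?**

The dose inherits every error in the intake. Group air sampling can understate intake severalfold and hide large individual differences, whereas a factor of two would reverse this decision. These operators need an independent check through urine or lung measurements.

**2. How should their intakes be established?**

Begin with the air data. Measure the activity median aerodynamic diameter and use a sampler validated for it, since some miss half of coarse dust. Correct counts for a percentage self-absorption loss of 30.3L − 4.90L² + 0.283L³, with L in mg/cm². Use arithmetic means, review groups with geometric standard deviations of 2.5 or more, and sample each operator repeatedly. Multiply concentration by hours and by 1.7 m³/h for heavy work or 1.2 for light. Divide chain alpha activity by six for thorium-232, assuming equilibrium.

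Next, confirm that expected signals exceed dietary background in unexposed controls and the detection limits, roughly 0.002–0.01 mBq/day for urine ICP-MS and 10–30 Bq for lung counting. Collect several 24-hour urines each, and add lung counts if feasible. With current ICRP models, predict the result of inhaling 1 Bq/day throughout each career, assuming Type S absorption, nose breathing and measured particle size. Divide the net measurement by that prediction. For example, a net 0.1 mBq/day against a predicted 0.2 implies 0.5 Bq/day. Compare this with air estimates covering the same period.

**3. What should the rotation decision rest on?**

It should rest on individual doses, reassessed after investigating sampling, grouping and respirator use wherever disagreement persists. Vary the assumptions first. Particle size and mouth breathing can shift inferred intake two- to threefold while changing bioassay dose by only about a fifth. Threefold slower dissolution more than doubles urine-based dose, which makes lung results valuable. A blanket multiplier cannot decide the matter, because the evidence is narrow and model-dependent.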